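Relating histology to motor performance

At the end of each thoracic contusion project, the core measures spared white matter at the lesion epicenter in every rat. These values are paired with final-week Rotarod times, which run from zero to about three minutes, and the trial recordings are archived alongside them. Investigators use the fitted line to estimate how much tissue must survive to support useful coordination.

1. Fix the coding and analysis before viewing histology. Well-recovered rats may simply decline the rod, and their zeros distort the line.
2. Mark each recording, blinded, as attempted (forepaw grasp with effort) or refused. This criterion is unvalidated, so use two raters.
3. Fit to attempted trials, retaining zeros from rats that tried, because those represent real disability. Leave refusals blank.
4. Report refusals, which may involve a third to a half of animals. Refit with them as zeros and say whether the tissue estimate moves, since refusal may track damage.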